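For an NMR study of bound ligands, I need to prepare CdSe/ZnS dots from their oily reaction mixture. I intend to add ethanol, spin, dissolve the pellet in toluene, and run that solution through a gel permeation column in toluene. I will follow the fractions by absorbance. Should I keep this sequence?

Ethanol precipitation is the standard start, though it can't be trusted to make dots stick to a packing. Its agglomerates don't visibly cling to flat slides, and whether bead beds hold them remains open. For capture on silanized glass beads, I would load with methanol and test a small column. My column, however, sorts by size, and the dots are meant to travel through dispersed in toluene. Ethanol only has to give me a pellet beforehand. I will precipitate, spin, redisperse and run the gel column as usual.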